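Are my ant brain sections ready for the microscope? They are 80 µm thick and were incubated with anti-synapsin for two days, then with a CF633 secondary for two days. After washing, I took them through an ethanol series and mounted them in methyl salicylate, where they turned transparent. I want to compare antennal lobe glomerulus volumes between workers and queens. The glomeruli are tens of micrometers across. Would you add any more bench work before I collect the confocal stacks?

Yes, they are ready, and I would add nothing.

Transparent brain sections sometimes do need more work. In expansion microscopy, prestained tissue is embedded in a gel and digested with proteinase K, which costs fluorescence, and then swollen, which dilutes what remains by the cube of the expansion factor. There it is worth repeating the primary and secondary after digestion. Your sections became transparent because methyl salicylate matches their refractive index. They have been neither digested nor swollen, so that reason to spend four more days on antibodies is absent.

Choose settings that avoid saturation, and collect stacks with a step size fine enough to follow each glomerulus. Check that the staining reaches the middle of the section, as you would for any thick specimen. Correct the axial spacing if the immersion medium and mountant differ in refractive index. Then outline glomeruli that lie wholly within the section, sum their areas, and multiply by the corrected spacing. Dehydration shrinks tissue, so process both castes identically and treat each animal as one replicate.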